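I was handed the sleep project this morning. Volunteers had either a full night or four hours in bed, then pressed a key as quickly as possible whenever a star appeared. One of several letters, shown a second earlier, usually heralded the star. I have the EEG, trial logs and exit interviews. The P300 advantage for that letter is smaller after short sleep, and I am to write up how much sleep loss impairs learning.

A quick write-up could call tired people poor learners when they know the rule and seldom act on it. The enhancement may appear mainly on trials where they prepare, so fewer such trials would shrink the average.

I need two comparisons in each sleep group, keeping early and late trials apart and separating those who could state the rule. I'll use parieto-occipital amplitude 300–600 ms after letters preceding detected stars.

First, I'll pair each low-probability trial with that person's unused high-probability trial of similar response time, taking the nearest in the session. I'll average high minus low at tolerances of 5, 10 and 15 ms. Second, I'll pair each person's fastest and slowest thirds of high-probability trials and average fast minus slow. Both get intervals from resampling participants.

If matching erases the advantage and speed recreates it, I should write about cue use and judge learning from the interviews. If it survives every tolerance, there is sensitivity beyond speed. Labs disagree here, so I must check our own data, including who supplies pairs, since matching favours people who ignore the letters.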